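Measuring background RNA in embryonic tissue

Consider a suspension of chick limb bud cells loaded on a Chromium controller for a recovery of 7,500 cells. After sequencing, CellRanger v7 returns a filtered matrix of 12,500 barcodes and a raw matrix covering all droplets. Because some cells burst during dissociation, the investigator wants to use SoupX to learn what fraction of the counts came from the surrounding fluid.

Settle which barcodes are cells before estimating contamination. Plot a histogram of log UMIs per called barcode. When calls greatly exceed a reliable expected recovery and a separate low peak appears, repeat `cellranger count` with `--force-cells` about 20% above expectation, here 9,000. The `--expect-cells` option cannot substitute, because it imposes no cap.

The default matrix is unsafe because its surplus barcodes probably contain mostly ambient RNA. SoupX interprets them as heavily contaminated cells, which can multiply its estimate several times and cause real transcripts to be removed.

A suitable cap leaves a remnant of the low peak. If none remains, increase the cap, since good cells may have been excluded. Next, place a threshold in the valley between the peaks, separately for every library. Cluster the barcodes and discard those below the threshold, unless distinctive markers identify them as real RNA-poor cells. Recluster and run `autoEstCont`, supplying the entire raw matrix as well.

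Whole cells commonly give 0–10%. Experience with this procedure comes from one tissue, so verify that slightly different caps agree before correcting the counts.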